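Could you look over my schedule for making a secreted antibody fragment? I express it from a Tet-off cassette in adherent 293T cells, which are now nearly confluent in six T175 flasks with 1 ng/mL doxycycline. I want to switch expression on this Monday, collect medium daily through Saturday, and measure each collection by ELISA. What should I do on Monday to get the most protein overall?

Pour off the spent medium and slowly add warm, doxycycline-free medium, with no rinse between. Tuesday's change will dilute the remaining trace again. Starting from 1 ng/mL, these exchanges should be enough to release expression. Rinsing can loosen 293T cells that you need until Saturday, risking a smaller, less consistent total.

This advice rests on limited experience with vector-producing cells, so check it for your protein. Rinse three flasks, leave three unrinsed, and compare ELISA concentration × collected volume, summed over the week.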